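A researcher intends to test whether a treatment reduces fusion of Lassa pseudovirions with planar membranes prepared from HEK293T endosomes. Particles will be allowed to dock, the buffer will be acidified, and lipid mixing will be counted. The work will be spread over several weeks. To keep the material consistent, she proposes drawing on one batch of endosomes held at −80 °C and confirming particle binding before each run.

Question 1. What will she see, and how might she misread it?

Answer. The membranes will be malformed, and particles will bind normally without fusing. That is what frozen endosomes give. Her binding check will pass, so she could wrongly credit the treatment or blame inactive particles.

Question 2. Does normal binding show that the membrane's fusion components survived, and that the vesicles merely spread poorly?

Answer. No. Binding says nothing about the condition of the lipids and proteins that fusion needs. Poor spreading and molecular damage are both only conjectures, and she does not need to choose between them to fix her plan.

Question 3. What should she do instead?

Answer. She should keep the endosomes at 4 °C and isolate more every two weeks. About three quarters of the fusion activity remains at the end of that period, so each treatment needs an untreated control from the same batch on the same day, with no fixed correction. She should accept a session only when the membranes look smooth and docked control particles actually fuse.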